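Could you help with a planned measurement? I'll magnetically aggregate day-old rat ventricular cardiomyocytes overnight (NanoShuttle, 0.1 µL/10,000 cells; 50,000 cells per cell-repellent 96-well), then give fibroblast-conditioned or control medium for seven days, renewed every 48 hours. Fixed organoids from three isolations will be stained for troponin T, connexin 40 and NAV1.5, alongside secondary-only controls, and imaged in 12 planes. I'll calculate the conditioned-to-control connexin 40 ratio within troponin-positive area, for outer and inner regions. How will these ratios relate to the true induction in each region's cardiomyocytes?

A ratio taken within one region cancels any optical loss shared by both groups, so the concern is whatever adds signal or acts unequally.

NanoShuttle contains iron oxide, gold and polylysine, and it remains after aggregation. Besides moving cells, it can absorb light, bind proteins and potentially impose oxidative stress. However, each organoid receives only 0.5 µL, a light loading applied before the groups diverge. Quenching acts over nanometres, and broader absorption removes a similar fraction of light in both groups. To distort the ratio, the particles would have to redistribute substantially with treatment or create considerable background, and neither is likely at this dose. The cell-repellent surface and medium changes are also shared.

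Fixed, compact tissue restricts antibody entry and scatters light, so inner regions will probably look dimmer. Yet if only 40% of the inner signal is recovered, true values of 300 and 100 become 120 and 40, still threefold. Conditioned medium would have to change compaction enough to alter that recovery appreciably, which should be evident in organoid size and troponin intensity at matched depths. Limited penetration of the conditioned factors is different, because it would reduce the actual inner induction, which the ratio would correctly report.

Fixation and cardiac pigments also add autofluorescence, which pulls ratios towards one. An illustrative background of 20 would turn those inner readings into 140 and 60, or 2.3-fold. The secondary-only controls measure this contribution, along with secondary antibody sticking to particles, while the troponin mask excludes most connexin 40 in residual endothelium.

The outer and inner ratios should therefore each approximate the true fold induction in that region's cardiomyocytes. Use identical acquisition settings, subtract region-matched background and compare equivalent depths where control staining is measurable. A dimmer core does not itself bias the ratio, and a smaller inner ratio would most likely reflect weaker induction there.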